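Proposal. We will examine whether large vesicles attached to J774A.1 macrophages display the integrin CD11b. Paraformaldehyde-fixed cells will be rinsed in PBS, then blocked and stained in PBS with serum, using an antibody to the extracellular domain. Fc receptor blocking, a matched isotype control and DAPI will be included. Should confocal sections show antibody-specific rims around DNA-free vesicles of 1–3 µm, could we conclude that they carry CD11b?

Review. Macrophages are notorious for capturing antibodies nonspecifically, but the Fc block and isotype control address this.

A less familiar concern is that loosely attached material must last through staining, and preparative treatments can erase it unnoticed. Calmodulin, for example, goes missing from isolated myosin motors, probably washed away while a tighter partner remains. For these vesicles, the chief danger is the detergent used to reach internal proteins: 0.01% SDS with 0.004% Triton X-100 suffices to detach them, and even milder permeabilization and staining may halve their number.

Here, however, the epitope faces outward. It needs no permeabilization, and none of the listed solutions contains detergent. Ordinary surface staining is the appropriate method. Specific rims, resolved from the parent cell's membrane, would support the conclusion that those vesicles carry CD11b, and I recommend proceeding as proposed.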